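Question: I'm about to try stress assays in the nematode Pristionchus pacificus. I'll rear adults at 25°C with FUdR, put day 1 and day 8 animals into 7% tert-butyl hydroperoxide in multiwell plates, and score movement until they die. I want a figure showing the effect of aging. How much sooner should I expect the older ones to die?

Best answer: You are treating the start of adulthood as the start of decline. A capacity can go on developing after maturity, and when it does, a sample labelled old may actually lie on the upward slope.

Your day 8 animals could be such a sample. In C. elegans under similar conditions, peroxide resistance can increase until about day 10. The rise persists when feeding is impaired and requires SKN-1 and autophagy, which points to real defenses. The timing depends on the stress: resistance at 42°C can peak near day 6, and on acute juglone near day 3, with day 1 worse than day 12. Your older group might therefore live longer, and your figure would end before any decline began. For Pristionchus this is only a suspicion, and even C. elegans labs get conflicting results, so I wouldn't predict a size or commit to a direction.

Find the shape of the curve before trusting day 1 as the baseline. Pilot your dose on days 1, 3, 5, 8 and 12, adding later ages if survival hasn't clearly turned down. Stagger the cultures so that all ages get the same fresh solution, with three biological replicates of twenty animals each. Repeat the series with heat, which doesn't have to be absorbed, and measure the decline in each assay from its own best age.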